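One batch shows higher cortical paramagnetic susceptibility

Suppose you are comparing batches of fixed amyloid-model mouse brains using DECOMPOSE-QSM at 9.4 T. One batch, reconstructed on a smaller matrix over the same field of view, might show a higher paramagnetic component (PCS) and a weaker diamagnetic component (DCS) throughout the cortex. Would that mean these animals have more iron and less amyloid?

The estimated balance between these components depends on voxel size. In this tissue, downsampling and reprocessing raises mean PCS and lowers |DCS| with no biological change. A smaller matrix over the same field of view means larger voxels, so reconstruction alone could produce your pattern. Do not assume that coarser images weaken both components.

To check, take the finest scans and crop their k-space to double and triple the voxel width, keeping the field of view. Redo unwrapping, background removal, inversion and decomposition each time, because averaging the final maps misses those stages. Measure both components in the same anatomical regions, avoiding prominent vessels and artifacts.

If PCS climbs as |DCS| drops, you have measured the shift. Repeat in plaque-free cortex, where a much smaller shift points to plaques and a similar one to processing or other tissue structure. If the values hold steady, resolution matters little across that range.

Bring both batches to one voxel size and reprocess them identically before giving the difference a biological meaning.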